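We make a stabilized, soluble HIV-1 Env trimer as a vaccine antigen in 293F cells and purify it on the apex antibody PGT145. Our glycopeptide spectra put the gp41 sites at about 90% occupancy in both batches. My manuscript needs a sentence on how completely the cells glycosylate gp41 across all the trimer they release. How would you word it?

For now, write that 90% applies to PGT145-purified trimer and that overall vacancy may be substantially higher. This antibody selects by shape and glycans, which can enrich occupied sites even as far away as gp41. Your 10% vacancy could really be 30% or more, although the evidence is too narrow to supply a correction factor.

To make the broader claim, split two independent harvests of His-tagged protein between PGT145 and nickel capture followed by size exclusion. Measure each site identically in both preparations, and quote the nickel-purified trimer peak as your estimate.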